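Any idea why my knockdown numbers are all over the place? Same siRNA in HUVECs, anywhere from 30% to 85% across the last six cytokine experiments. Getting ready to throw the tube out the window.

Most likely it's variable delivery, since HUVEC transfection is very sensitive to cell state. An siRNA that can reach 85% is a good one, so spare the tube for now. I'd check these in order:

- Passage, donor and density may be drifting. Use one lot at passages 2 to 5, seed by count, and transfect at about 60 to 70% confluence.
- Transfection conditions may vary. Heparin in endothelial medium can interfere with lipid complexes, so try 10 to 20 nM siRNA with RNAiMAX in Opti-MEM for four hours, then restore complete medium.
- The cytokine may change your target or reference gene. Compare against equally stimulated non-targeting controls, fix the harvest time, and use two stable references.
- The siRNA may have degraded, especially if the worst runs are the latest. Switch to fresh, single-use aliquots.

First, line up the six runs against date, passage, confluence and raw reference Cq. Then run one plate with old and fresh siRNA plus a validated positive control siRNA, with and without cytokine, harvesting at 48 hours. If everything is weak, it's delivery. If only the old stock fails, replace it, and if only stimulated wells look poor, look at target induction and normalization.

Should delivery stay erratic, move to nucleofection or lentiviral shRNA.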